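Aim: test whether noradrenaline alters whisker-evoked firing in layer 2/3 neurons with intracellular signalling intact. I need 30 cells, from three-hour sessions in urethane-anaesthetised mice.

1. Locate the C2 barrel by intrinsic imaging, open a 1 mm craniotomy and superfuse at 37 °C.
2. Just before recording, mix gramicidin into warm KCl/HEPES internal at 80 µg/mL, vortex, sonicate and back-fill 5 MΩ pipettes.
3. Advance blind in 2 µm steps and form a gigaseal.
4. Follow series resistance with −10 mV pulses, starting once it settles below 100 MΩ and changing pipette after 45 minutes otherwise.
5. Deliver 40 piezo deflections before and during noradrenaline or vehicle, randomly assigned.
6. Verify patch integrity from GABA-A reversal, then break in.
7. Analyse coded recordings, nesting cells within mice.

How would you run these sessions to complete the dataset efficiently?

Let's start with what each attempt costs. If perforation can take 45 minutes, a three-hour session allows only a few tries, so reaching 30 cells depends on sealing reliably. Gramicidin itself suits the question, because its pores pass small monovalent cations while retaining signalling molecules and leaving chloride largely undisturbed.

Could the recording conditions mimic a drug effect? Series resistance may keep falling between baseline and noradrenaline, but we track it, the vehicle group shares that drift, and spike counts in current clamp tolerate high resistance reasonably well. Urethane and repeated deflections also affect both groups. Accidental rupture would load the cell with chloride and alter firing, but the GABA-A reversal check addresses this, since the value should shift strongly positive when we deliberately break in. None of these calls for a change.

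A failed seal, though, is obvious at once and costs little. The expensive failure is a good seal that never opens, so how early can we recognise one? Our gramicidin is fresh, warm and at 80 µg/mL, which suggests fast perforation but gives no deadline. That part had to be measured experimentally: in living cortex, usable patches drop below 100 MΩ within about 10 minutes, and those that have not reportedly never become usable. Waiting 45 minutes probably throws away 35 on every failure.

The evidence is limited, so we should check it by logging series resistance every 30 to 60 seconds on our first attempts. If successes level off well before 10 minutes, the short limit stands. If they cluster near it, we should follow a few slow patches and extend it only if they give usable recordings. If most fail, we should remake the solution before waiting longer.

I would start a timer at each gigaseal and take a new pipette to a new cell whenever resistance still exceeds 100 MΩ at 10 minutes.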